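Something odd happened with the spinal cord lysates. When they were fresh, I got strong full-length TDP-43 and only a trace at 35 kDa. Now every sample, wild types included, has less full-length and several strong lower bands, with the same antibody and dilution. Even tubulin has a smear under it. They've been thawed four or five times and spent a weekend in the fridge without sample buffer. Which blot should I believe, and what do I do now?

Believe the fresh blot. Loss of full-length protein, new lower bands in wild types and a smear under tubulin all point to proteolysis in the tube. The weekend in the fridge is the likeliest culprit, helped by repeated thawing. It can't be reversed, and normalising won't rescue it because proteins degrade at different rates, so don't quantify these lysates.

- Look for leftovers that were boiled in sample buffer on the first day, or aliquots that were never thawed. Running one beside its mistreated counterpart will confirm the cause.
- Otherwise, re-extract from frozen cord. Homogenise straight from dry ice into cold RIPA with fresh protease inhibitors and 1 to 5 mM EDTA, since calpains readily cleave TDP-43.
- Measure protein that day, heat a portion in reducing sample buffer at 95°C for five minutes, and store everything in single-use aliquots at -80°C.
- If no tissue remains, use the original unsaturated images and repeat with your next cohort.

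The original trace at 35 kDa could be real or could have formed during extraction. If it matters to your conclusions, homogenise one piece of cord directly in hot 2% SDS buffer and see whether it persists. Process genotypes together in mixed order, so time on ice can't masquerade as a genotype effect.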